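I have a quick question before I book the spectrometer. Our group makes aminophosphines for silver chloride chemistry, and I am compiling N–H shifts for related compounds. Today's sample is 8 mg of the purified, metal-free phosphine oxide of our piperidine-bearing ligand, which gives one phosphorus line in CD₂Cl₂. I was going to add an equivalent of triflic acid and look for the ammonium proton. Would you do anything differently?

Triflic acid is the routine choice, and its weakness appears with your group's silver complexes, where it can expel AgCl and protonate the released phosphorus. Those call for trying cold HCl. Your oxide contains neither silver nor a phosphorus lone pair, so proceed as planned. Add one equivalent to the cooled solution, avoiding excess that could protonate the oxygen, and compare spectra before and after. Expect a new N–H and downfield movement of the protons next to nitrogen. A phosphorus singlet is exactly what the intact compound should give.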